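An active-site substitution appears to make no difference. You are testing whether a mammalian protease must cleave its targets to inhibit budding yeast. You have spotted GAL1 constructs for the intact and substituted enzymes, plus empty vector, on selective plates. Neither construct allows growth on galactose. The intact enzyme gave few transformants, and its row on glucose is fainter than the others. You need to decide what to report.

Both sugars are expression conditions, because GAL1 remains slightly active on glucose. That trickle can be enough for a potent enzyme to inhibit growth. Galactose raises output so far that a weakened enzyme may also stop it, making shared failure a poor basis for ruling out catalysis.

Repeat with several new transformants maintained in selective glucose. Control loading by adjusting OD600 to 1.0, spot 4 µL from a fivefold series onto each medium, and allow three to five days at 30°C. Then read glucose first, relative to vector.

- If only the intact enzyme inhibits growth, report support for catalytic dependence, even with both galactose rows empty.
- If neither inhibits, consult galactose. Two empty rows there are inconclusive and call for a titratable promoter.
- If both inhibit, move to fewer plasmid copies or a weaker promoter.

Verify that brief induction produces the substituted protein. Evidence for this pattern is narrow and may not extend to your protease, so keep both plates and test the mutant for residual cleavage in vitro. Harm from overexpression alone remains possible.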